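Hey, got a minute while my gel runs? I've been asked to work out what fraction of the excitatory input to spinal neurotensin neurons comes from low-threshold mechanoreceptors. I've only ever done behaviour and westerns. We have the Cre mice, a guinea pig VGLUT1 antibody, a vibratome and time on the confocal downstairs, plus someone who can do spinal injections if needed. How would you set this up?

I'd sparsely label the neurons, mark their excitatory synapses with Homer1, and count the fraction facing a VGLUT1 bouton.

- Inject about 300 nl of Cre-dependent GFP AAV into the lumbar dorsal horn of four or five adults. Pilot dilutions to get separable cells.
- After three weeks, perfuse with 4% formaldehyde, postfix for two hours and cut 60 µm sagittal sections.
- Treat with 50% ethanol for 30 minutes. Incubate with chicken anti-GFP, rabbit anti-Homer1 and your VGLUT1 (start around 1:1,000 with 0.3% Triton) for three days at 4°C, then secondaries overnight.
- Image five to ten cells per mouse near the section surface, using 63x oil and 0.3 µm steps.
- Mark Homer1 puncta with VGLUT1 hidden, then reveal it and score. Average per mouse.

The catch is that VGLUT1 labels corticospinal terminals as well as myelinated mechanoreceptors, and misses C-LTMRs. Add VGLUT3 for those, since they end in inner lamina II among your cells. Treat the VGLUT1 fraction as an upper estimate of myelinated input, or trace from sensorimotor cortex to estimate the corticospinal share. Genetic afferent labelling is better if you need individual subtypes.

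Run one mouse first and check that most spine heads contain Homer1. It works for many dorsal horn cells but is faint at many synapses on GRPR neurons, so check each new population. If many heads are blank, stain for PSD-95 or co-inject Cre-dependent PSD95-tagRFP AAV with the fill, or your denominator will be too small.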